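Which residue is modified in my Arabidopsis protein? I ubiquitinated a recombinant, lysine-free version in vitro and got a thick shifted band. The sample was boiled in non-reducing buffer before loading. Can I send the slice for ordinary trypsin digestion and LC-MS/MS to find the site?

Yes. With plentiful conjugate, enough cysteine- or serine-linked diglycine can outlast that handling to be identified. A lysine-only search would miss it, so also allow 114.0429 Da on cysteine, serine and threonine. Ask for no DTT or iodoacetamide.

Support comes from just one enzyme, so send a ubiquitin-charged E2 and its charged active-site serine mutant as survival controls. Heating and overnight alkaline digestion still cause losses. For faint bands, use SDS without heating, and if your site never appears, consider a brief pH 5 digest before ruling out a fragile bond.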